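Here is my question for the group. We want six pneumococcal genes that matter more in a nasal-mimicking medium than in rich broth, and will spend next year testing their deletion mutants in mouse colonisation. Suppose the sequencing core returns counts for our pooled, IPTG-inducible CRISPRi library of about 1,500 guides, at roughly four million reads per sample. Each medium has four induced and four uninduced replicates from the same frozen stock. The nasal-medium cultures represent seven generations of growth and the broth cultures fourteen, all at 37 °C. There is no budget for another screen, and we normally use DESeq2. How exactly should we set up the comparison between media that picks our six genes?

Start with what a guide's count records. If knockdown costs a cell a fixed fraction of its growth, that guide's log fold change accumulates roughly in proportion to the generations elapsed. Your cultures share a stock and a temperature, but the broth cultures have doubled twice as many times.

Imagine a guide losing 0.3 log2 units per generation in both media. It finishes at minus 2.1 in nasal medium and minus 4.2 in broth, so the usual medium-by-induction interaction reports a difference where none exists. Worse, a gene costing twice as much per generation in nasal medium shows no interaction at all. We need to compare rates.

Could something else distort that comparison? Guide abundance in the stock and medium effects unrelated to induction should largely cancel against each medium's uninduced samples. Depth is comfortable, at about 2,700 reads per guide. Neither fact guarantees that a rate measured over seven generations equals one measured over fourteen. Repression takes time to bite, and depletion may later slow as escapers take over a strain. If it slows, a gene needed equally everywhere will seem more costly per generation in nasal medium. Since you are picking the six most extreme genes, you could select precisely that error.

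Reasoning identifies this risk but cannot give its net direction or size. You can see both by plotting each guide's nasal fold change against its broth fold change. Simple proportionality predicts a straight line with a slope of one half, but the useful reference is whatever trend the bulk of the guides actually follows.

So obtain induced versus uninduced log2 fold changes for each medium in DESeq2, and fit an outlier-resistant smooth curve through that plot. Among guides clearly depleted in nasal medium, choose the six targets lying furthest below the curve relative to their errors and the spread of neighbouring guides.

Leave out guides with almost no induced reads in both media, and check whether a downstream gene could explain each signal. I am fairly confident in this comparison, assuming most genes are indifferent to the medium. Colonisation remains for the mice to test.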